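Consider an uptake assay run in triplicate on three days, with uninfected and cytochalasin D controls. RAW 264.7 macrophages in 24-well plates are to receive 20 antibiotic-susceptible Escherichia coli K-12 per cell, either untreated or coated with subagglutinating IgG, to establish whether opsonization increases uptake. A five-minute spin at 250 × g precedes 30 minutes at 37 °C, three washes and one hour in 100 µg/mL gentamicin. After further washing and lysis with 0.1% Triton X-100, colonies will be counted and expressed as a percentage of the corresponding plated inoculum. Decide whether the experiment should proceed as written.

Colonies recovered after gentamicin represent bacteria that entered a macrophage and survived until lysis. What else could make that number differ between coated and untreated cells?

Antibody could clump the bacteria, so that several give one colony, or coating could change the number delivered. But the IgG is subagglutinating, and each arm is divided by its own plated inoculum, which accounts for losses during preparation.

Could bacteria stuck to the surface pass as internalized? IgG should increase binding, so this would bias the result in the expected direction. However, the strain is susceptible, and three washes followed by an hour in 100 µg/mL gentamicin should leave very few external survivors. Cytochalasin D blocks engulfment while allowing attachment, so those wells will reveal whatever background remains. Further washing limits antibiotic carryover, and E. coli tolerates 0.1% Triton well.

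Does the spin erase the advantage of opsonization? It brings both populations to the monolayer, reducing differences in settling, but contact alone does not guarantee engulfment. Fc receptors can still improve capture and ingestion. Twenty bacteria per cell for 30 minutes is a reasonable exposure, with no particular reason to expect saturation.

Intracellular killing is the most substantial risk. K-12 is vulnerable inside macrophages, and entry through Fc receptors may hasten its death. Yet the short uptake period and single hour of gentamicin limit that loss, and faster killing of coated bacteria would shrink an increase rather than create one. Higher recovery would therefore support greater uptake, although a flat result would be less decisive. That is an ordinary limit of counting viable bacteria and does not justify a second assay before the first has been run.

Finally, triplicate wells absorb handling noise, while three separate days provide independent, paired comparisons. That is a reasonable basis for detecting a substantial effect of opsonization.

The plausible routes to a false increase are already covered by the design. The experiment should proceed as written.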